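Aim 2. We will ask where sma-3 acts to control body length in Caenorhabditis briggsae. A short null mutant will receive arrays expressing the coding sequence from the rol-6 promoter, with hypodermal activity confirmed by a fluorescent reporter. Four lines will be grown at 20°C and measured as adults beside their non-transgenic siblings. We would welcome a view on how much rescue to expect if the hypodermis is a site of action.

Review. This aim treats expression in the right place as equivalent to a useful supply of protein. A promoter also sets when and how much is made, so a transgene can light up the correct cells and still fail to do the missing gene's job.

Your driver belongs to a cuticle collagen, while your cargo is a signaling protein. In C. elegans, the rol-6 and dpy-7 promoters can rescue a collagen mutant yet give no detectable length gain with sma-3. Their cycling with the molts may be responsible, but this has not been tested. You could therefore see no rescue and wrongly report that the two species use different tissues. For C. briggsae this is only a suspicion, and even the C. elegans findings vary among laboratories.

Please make elt-3 the first hypodermal driver, after confirming its expression in your species, and retain rol-6 to check whether they differ. Add the same cassette under its native promoter to establish attainable rescue, of which elt-3 may deliver only part. Finally, express sma-3 in the pharynx with and without any construct that fails alone. Extra length from the combination would suggest a hypodermal contribution, so make that comparison before excluding the tissue.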